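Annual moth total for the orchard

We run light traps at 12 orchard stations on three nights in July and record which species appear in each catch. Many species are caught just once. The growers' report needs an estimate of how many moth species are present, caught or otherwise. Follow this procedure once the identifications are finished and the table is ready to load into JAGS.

1. Calculate the share of species that escaped capture, since convergence alone cannot validate the total. Fit a preliminary data-augmented occupancy model, adding blank species records and summing inclusion indicators for richness N. Draw occupancy ψ and nightly detectability p from its community distributions, then take the mean of [1 − ψ(1 − (1 − p)^3)]^12.

2. Beyond roughly 15–20%, report only that species may remain uncaught. Sparse catches tend to converge while giving wide, frequently inflated answers.

3. Near zero, watch for stalled chains. With our inclusion prior, this is where indicators switch most slowly and richness R-hat can range from 1.5 to infinity, despite long runs. Disperse the initial indicators, view every N trace, assess hyperparameters on their own and disclose continued stalling.

4. Set inclusion to Beta(0.001, 1) and logit community means to dnorm(0, 0.2), an SD near 2.25. Flatter priors invite runaway intervals.

5. Limit N to the county's known moth pool so the ceiling has biological meaning.

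6. Test alternative priors and predictors, and review how many barely catchable species the fit assumes, because each can shift the total.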